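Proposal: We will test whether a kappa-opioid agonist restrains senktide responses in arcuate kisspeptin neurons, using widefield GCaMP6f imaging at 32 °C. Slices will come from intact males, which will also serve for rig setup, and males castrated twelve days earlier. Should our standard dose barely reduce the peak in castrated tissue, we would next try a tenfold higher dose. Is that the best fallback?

Review: The rig is tuned on one group and then trusted with another. Whenever a treatment raises the starting signal, responses can overrun the detector, and a large response and a partly inhibited one read alike. Castration could do that here, making an effective drug seem weak.

These neurons can rest severalfold brighter after gonadectomy, despite a constitutive promoter and apparently similar indicator protein. Altered calcium handling is a plausible but unproven reason. Illumination suited to intact slices can therefore saturate the camera once senktide arrives.

Before raising the dose, inspect the raw peaks for pixels at the camera's maximum. Better still, pilot both groups with senktide alone. If no setting suits both, fix exposure and gain, and adjust illumination until baselines match, with the 90th percentile of pixel intensity below about 30% of range. Record the power, confirm that peaks are unclipped, and repeat the original dose.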